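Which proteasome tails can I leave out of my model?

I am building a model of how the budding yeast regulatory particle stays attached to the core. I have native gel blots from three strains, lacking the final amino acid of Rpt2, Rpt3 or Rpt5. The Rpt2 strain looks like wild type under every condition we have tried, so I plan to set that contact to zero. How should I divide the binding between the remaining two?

Don't set Rpt2 to zero yet. Its HbYX docking motif is three residues long, and losing just the last can leave its contribution hidden, even though that edit weakens Rpt3 and Rpt5 docking. Delete the entire motif in each strain, which still leaves enough 26S to assay. Treat ATP-containing extracts with 0, 0.1 and 1 µM Nas6, a chaperone that dissociates weakened proteasomes, alongside wild type. Blot native gels for fewer doubly capped particles and more free regulatory particle. Expect a smaller but real Rpt2 effect. Numerical weights will require separate affinity measurements.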